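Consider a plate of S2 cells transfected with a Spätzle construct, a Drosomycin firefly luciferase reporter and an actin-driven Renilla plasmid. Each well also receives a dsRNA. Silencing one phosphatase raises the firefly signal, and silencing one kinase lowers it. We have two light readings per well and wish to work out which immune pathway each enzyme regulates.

A reporter's output depends both on the relay that carries the signal and on the factors its promoter needs. Losing either lowers the light, so a knockdown identifies a pathway only if its target is needed by that pathway alone.

Start with the readings. Both scale with cell number and transfection efficiency, which largely cancel in R = firefly / Renilla. Comparison with an irrelevant dsRNA then gives:

Percent activity = 100 × R(knockdown) / R(induced GFP).

Basal expression has not been subtracted, so complete loss of induction corresponds to the uninduced GFP value.

Now ask which targets distinguish the pathways. Relish is conventionally assigned to Imd, yet this Spätzle response needs both Relish and Dorsal. Cooperation at the promoter could explain that, though knockdowns cannot prove it. Since silencing Relish can lower output from either pathway, it cannot be a negative control. The distinction must be made upstream, and the procedure follows.

1. Reports differ between laboratories, so establish the pattern locally. Deliver dsRNA and all three plasmids together, include induced and uninduced GFP wells, and read after roughly 48 hours. Expect little induction without MyD88, Dorsal or Relish, and most of it without Dif, PGRP-LC, Imd, Tab2 or Kenny.

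2. Adopt MyD88 as the control that should block, and Imd or Kenny as the one that should not.

3. An inactive dsRNA would also spare induction, so require the Imd-side dsRNAs to suppress an Attacin A reporter given four hours with heat-killed E. coli. If they reduce the Spätzle response too, investigate stray Imd stimulation. If they spare it, the kinase is a Toll candidate.

4. Silence the phosphatase together with MyD88 or Imd. Suppression identifies a required adaptor but gives no order, because a downstream inhibitor may restrain basal signalling.

5. This argument covers one promoter, stimulus and cell type, so recalibrate if any changes. Confirm both enzymes using several target genes in infected and uninfected flies, remembering that adult Toll signalling relies mainly on Dif.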